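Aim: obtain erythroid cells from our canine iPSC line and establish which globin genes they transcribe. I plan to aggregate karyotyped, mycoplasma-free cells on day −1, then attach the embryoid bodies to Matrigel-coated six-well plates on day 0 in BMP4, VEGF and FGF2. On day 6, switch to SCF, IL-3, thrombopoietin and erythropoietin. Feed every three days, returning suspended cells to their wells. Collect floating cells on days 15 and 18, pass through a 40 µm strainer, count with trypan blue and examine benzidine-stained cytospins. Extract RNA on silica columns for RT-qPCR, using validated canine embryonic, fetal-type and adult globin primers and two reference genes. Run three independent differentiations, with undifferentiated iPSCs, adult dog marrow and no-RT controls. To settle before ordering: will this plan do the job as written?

The globin signal has to pass from cells emerging in an attached culture, through feeding and harvest, into RNA and finally a PCR product. The earliest place to lose it is the medium change, because blood progenitors detach as they develop and would leave with the spent medium. Returning suspended cells to their wells closes that route. Some erythroid cells will remain trapped in the adherent layer, so the floating count will understate total production, but the aim does not require a complete yield. The 40 µm strainer retains embryoid body fragments while passing erythroblasts, which are roughly 10 to 20 µm across.

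The harvest will probably be mixed, since SCF, IL-3 and thrombopoietin also support myeloid and megakaryocytic cells. These contribute reference gene RNA but essentially no globin, lowering the normalised values without changing which globins are expressed. Benzidine cytospins give an independent view of haemoglobinisation. Myeloid peroxidase can also react, but cell morphology and globin transcripts together make mistaken identity unlikely.

Maturation could remove part of the signal, as erythroid cells eventually stop transcribing and lose their RNA. However, cultures of this age should contain mainly nucleated cells, and globin messages are abundant and stable. Haem can inhibit amplification, but silica columns remove most of it, while the no-RT controls would reveal genomic DNA carried through the extraction.

At the final step, similar globin sequences could be confused, especially if human assays were borrowed. Validated canine primers address this, with marrow providing an adult comparison and undifferentiated cells showing background. Dogs lack a distinct fetal haemoglobin of the human kind, but that does not prevent reporting transcripts by gene. A largely embryonic pattern would be plausible and would still answer the question.

None of these risks appears large enough to defeat the stated aim, so the plan should go ahead as written. Confidence in the globin readout is fairly high, although the yield from this particular line is less predictable.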